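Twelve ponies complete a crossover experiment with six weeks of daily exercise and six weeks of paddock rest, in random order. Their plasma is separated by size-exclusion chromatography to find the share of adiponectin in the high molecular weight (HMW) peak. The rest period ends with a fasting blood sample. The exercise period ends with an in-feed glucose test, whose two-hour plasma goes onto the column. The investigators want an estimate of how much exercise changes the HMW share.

Let H be a pony's pre-meal HMW concentration and T its total concentration, so its share is S = H/T. Two hours after a glucose meal, H becomes H(1 + g), while T changes little. The column therefore reports S(1 + g). The change occurs in the animal, so the choice of instrument cannot remove it.

If exercise multiplies the pre-meal share by E, the planned comparison gives

observed ratio = SE(1 + g)/S = E(1 + g).

Typical values of g are around 0.2 to 0.5. Ineffective exercise, with E = 1, could thus produce ratios of 1.2 to 1.5. Randomising period order does not help, because the meal always accompanies the exercise sample.

Nor can we divide by an assumed constant. Some ponies have no rise, and glucose and insulin responses do not appear to predict it.

To isolate E, we must make g zero. End both periods by withholding hay and concentrates for at least three hours, and fractionate plasma drawn before any dextrose. Without such plasma, report that the exercise and meal effects are inseparable.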